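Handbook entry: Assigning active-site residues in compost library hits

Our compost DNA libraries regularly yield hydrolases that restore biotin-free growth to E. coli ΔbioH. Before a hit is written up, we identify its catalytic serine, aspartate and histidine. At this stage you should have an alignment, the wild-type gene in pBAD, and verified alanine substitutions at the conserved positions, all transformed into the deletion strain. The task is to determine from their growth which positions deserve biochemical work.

Base the assignment on uninduced growth whenever the wild type allows it. A cell needs only a few hundred biotin molecules, which an overproduced enzyme may supply even after losing its nucleophile.

1. Prepare M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and the plasmid's antibiotic. Glycerol allows the basal expression on which the test depends.
2. Divide it into three batches. Give A 0.1 U/mL avidin to capture stray biotin. Give B the same avidin plus 0.02% arabinose to expose residual activity. Give C biotin without avidin to establish viability.
3. Streak every mutant, the wild type and the empty vector on all three, so each condition has its own controls.
4. Score A if the wild type grows well and the vector does not. If the wild type needs inducer, titrate up from zero and stop at the first dose that works, because surplus enzyme hides defects.
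5. Shortlist mutants that fail on A, whether or not they grow on B. Expression on B is about fifty times higher, so rescue there indicates severe impairment and fits loss of a catalytic residue. Evidence for rescue of nucleophile mutants is thin and its mechanism is unknown, so let B show whether yours retains activity.
6. Set aside mutants that match the wild type on A, since they probably keep their catalytic residues. Poor growth on B does not overturn this, because some overproduced esterases cleave an earlier pathway intermediate.
7. If every mutant grows on A, add glucose or use a lower-copy vector before excluding anything, as basal expression may still be too high. Confirm that the wild type still complements.
8. Purify shortlisted proteins and check their folding, since instability gives the same patterns. Assay them beside the wild type across 3 to 100 nM, because one high concentration can also conceal a defect.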